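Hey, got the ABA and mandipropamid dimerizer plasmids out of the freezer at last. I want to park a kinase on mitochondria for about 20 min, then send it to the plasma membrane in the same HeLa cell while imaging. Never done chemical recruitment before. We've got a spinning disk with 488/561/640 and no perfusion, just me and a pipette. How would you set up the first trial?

I'd put ABI on the kinase, the ABA receptor PYL on mitochondria, and the mandipropamid receptor PYR(Mandi) at the plasma membrane. Use ABA first, since it is the weaker, more reversible dimerizer. Keep its dose low, ideally using the cell-permeable ester ABA-AM, because micromolar doses can weakly activate PYR(Mandi) and send some kinase to the membrane early. Check your plasmid maps, as the fusions may need recloning.

1. Aim for kinase-GFP-ABI, TOM20-mCherry-PYL and a far-red PYR(Mandi)-CAAX. Transfect in glass-bottom dishes at about 1:2:3 so the anchors are in excess, and image the next day.
2. Make DMSO stocks of 1 mM ABA-AM (or 100 mM ABA) and 10 mM mandipropamid, keeping final DMSO below 0.5%.
3. Start with 1 mL of imaging medium at 37 °C and focus lock on. Choose dim kinase cells with both anchors, and image every 15 to 30 seconds, including a 2 minute baseline.
4. Add 1 mL of warm 400 nM ABA-AM for 200 nM final. Allow about 10 minutes for recruitment, then hold for 20.
5. Release the kinase with 20 µM of the antagonist PANMe, or wash gently three or four times with warm medium. Then add mandipropamid at 200 nM final and image for 30 minutes.

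These doses are starting points, so first try each ligand alone on cells with both anchors, using fresh tips. Lower the ABA-AM if it recruits to the membrane. With plain ABA, titrate down from 100 µM. If the kinase lingers on mitochondria, lower the first dose, wash longer or try 1 to 5 µM mandipropamid. Clamp the dish and practice the exchange. If washing loses your cell, use PANMe or try adding mandipropamid directly, though transfer may be incomplete.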